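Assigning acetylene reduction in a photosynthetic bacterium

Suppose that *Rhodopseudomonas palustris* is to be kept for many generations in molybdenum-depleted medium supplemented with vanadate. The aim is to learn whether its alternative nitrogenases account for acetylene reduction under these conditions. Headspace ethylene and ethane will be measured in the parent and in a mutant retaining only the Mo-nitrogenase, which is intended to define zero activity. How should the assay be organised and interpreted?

Test the mutant before letting it define zero. In *Azotobacter vinelandii* starved of Mo and given vanadate, a strain lacking both alternative nitrogenases produces about as much ethylene and ethane as its parent. Subtracting such a control removes real activity, and ethane alone does not identify Vnf or Anf proteins. Whether *R. palustris* behaves likewise is not established.

The following procedure works for *A. vinelandii*. For the phototroph, retain its usual anaerobic, illuminated culture conditions and confirm that the timings suit it.

1. Verify the deletions by PCR. Immunoblot derepressed cells for NifDK, VnfK and VnfG.
2. Make nitrogen-free medium with 1 µM vanadate and no molybdate. Pure reagents and acid-washed glass still leave a few nanomolar Mo, so scavenge it with Mo-starved wild-type cells for one hour. For ammonium medium, then add 28 mM ammonium acetate and incubate another hour. Centrifuge and filter into polypropylene.
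3. Exhaust stored Mo by at least three passages in depleted ammonium medium. Wash the cells and derepress in depleted nitrogen-free medium for 8 hours at 30°C, starting at OD600 0.3. Check cellular Mo by ICP-MS.
4. Prepare the essential comparison, which is mutant and parent, each with and without 1 µM Mo. Include cell-free blanks and a ΔnifDK culture.
5. Seal 5 mL of culture in a 26 mL vial with 1.5 mL acetylene, and shake for 30 minutes at 30°C.
6. Separate 500 µL of headspace on Porapak N (50–80 mesh) at 60°C. Before recording ethane as absent, confirm that the expected amount would be visible. In depleted *A. vinelandii*, it is only about half a percent to one percent of the ethylene.

If the depleted mutant is at background and its parent is active, adopt it as the negative control for those conditions. If it is active, reject it as a blank and require other evidence before crediting ethane to the alternative enzymes.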